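When does "not scored" mean "not there"? Consider two cases.

In flow cytometry, immune cells called Thetis cells are conventionally required to show the transcription factor RORγt. One subset expresses it so weakly that many real members are excluded in young mice. Dropping the requirement and using suitable surface markers recovers them.

In neuronal cultures, experimentally silenced synapses are recognised by a fluorescent reporter. The silencing enzyme works even when the reporter is too scarce to see, so some silent synapses are classed as active. Staining for the enzyme's intact target exposes the mistake.

Each method insists on a feature that some true cases lack, and only independent evidence reveals what it has missed.

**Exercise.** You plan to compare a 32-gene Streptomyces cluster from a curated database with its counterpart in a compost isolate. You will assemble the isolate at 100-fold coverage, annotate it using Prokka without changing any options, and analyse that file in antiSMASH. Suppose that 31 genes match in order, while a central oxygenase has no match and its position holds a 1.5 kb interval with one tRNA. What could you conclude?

**Solution.** The 31 matches come from a screened set, and screening can exclude real members along with spurious ones. Prokka's acceptance corresponds to the visible signal, and the oxygenase may correspond to the dim cell or unmarked synapse. An interval large enough to hold it strengthens that suspicion. Declaring it lost could invent a biochemical difference.

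You can conclude only that it is unannotated. Default Prokka excludes coding sequences overlapping a predicted RNA, even an implausible antisense tRNA, and antiSMASH carries the exclusion forward. Unlike a faint signal, this has nothing to do with sensitivity, so more coverage won't help. Run antiSMASH on both unannotated sequences with `--genefinding-tool prodigal`, and search the interval with tblastn. If a full-length homologue spans the tRNA, record "present with an annotation conflict", leaving its activity to be tested.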